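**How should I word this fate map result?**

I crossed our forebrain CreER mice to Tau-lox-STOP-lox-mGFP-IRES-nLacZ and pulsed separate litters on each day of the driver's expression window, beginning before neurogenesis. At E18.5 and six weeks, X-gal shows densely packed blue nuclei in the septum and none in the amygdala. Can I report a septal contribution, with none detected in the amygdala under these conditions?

Staining requires recombination in progenitors and reporter expression in their descendants. Blanks can therefore mislead when Cre is weak or mistimed, or when a reporter skips neurons, as ROSA26R appears to in Fgf8-CreER and Fgf17-CreER lineages. That evidence is qualitative and labs differ, so ROSA26R users should check their own lineage with a neuronal reporter.

Your lacZ already comes from that neuronal reporter, and your pulses span the expression window and label strongly. Go ahead with your wording, giving the driver, reporter, pulse days and ages. You need no additional cross.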